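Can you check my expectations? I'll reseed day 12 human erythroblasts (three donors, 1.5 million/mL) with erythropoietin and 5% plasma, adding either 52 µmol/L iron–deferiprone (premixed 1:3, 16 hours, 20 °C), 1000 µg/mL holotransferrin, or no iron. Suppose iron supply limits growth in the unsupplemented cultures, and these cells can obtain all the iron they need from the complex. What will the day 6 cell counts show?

The two supplements differ in dose as well as carrier. Holotransferrin at 1000 µg/mL supplies about 25 µmol/L iron, half that of the complex. If both meet demand, the extra iron should not produce extra cells.

The excess could instead be toxic, but erasing the benefit would require substantial death or arrest. Three deferiprone molecules fully coordinate ferric iron and restrain its redox activity, premixing allows that complex to form, and erythroblasts consume large amounts of iron for haem. Major toxicity is therefore unlikely.

The complex also brings about 156 µmol/L deferiprone, which has no counterpart in the other arms and could withhold iron once unloaded. However, it starts fully loaded, much should remain so, and the premise that cells obtain enough iron excludes serious chelation starvation. The small iron contribution from plasma is common to all arms.

Day 6 counts should therefore be clearly higher with iron–deferiprone than without added iron, and roughly equal to those with holotransferrin, within each donor. Unsupplemented cultures may still expand somewhat on plasma iron. The size of the gap will depend on feeding and on how many divisions these maturing cells have left.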